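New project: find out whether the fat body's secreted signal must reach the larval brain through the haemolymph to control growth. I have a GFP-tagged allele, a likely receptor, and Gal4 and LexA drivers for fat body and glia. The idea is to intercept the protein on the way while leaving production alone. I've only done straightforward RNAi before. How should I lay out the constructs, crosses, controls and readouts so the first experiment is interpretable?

I would start by trapping the protein on the fat body surface with morphotrap, a membrane-tethered GFP nanobody available as UAS and LexAop lines. This tests whether it must leave its source, and trapping at the brain can follow.

First check that the tagged allele is homozygous viable and grows normally, since any untagged protein escapes the trap. Blot haemolymph for GFP to confirm that the tag stays on the mature ligand, and check both drivers for stray expression, especially in the brain.

Build one stock with the tagged allele and fat body Gal4, and another with the tagged allele and UAS-morphotrap, then cross them. Your controls are driver alone, trap alone and driver with UAS-CD8-mCherry, all homozygous for the tag, plus the driven trap in an untagged background to reveal toxicity. Include fat body ligand RNAi as the benchmark for loss of signal.

Collect eggs for four hours, transfer 30 hatchlings per vial and raise them at 25 °C, using at least three independent crosses. Choose one primary readout, such as brain lobe volume at 72 hours after hatching, and score 15 to 20 larvae per genotype blind. Record pupariation time and pupal volume too, because delay can masquerade as reduced growth. To show that interception worked, look for extracellular GFP on the fat body by staining without detergent, less ligand in haemolymph, and unchanged transcript. Compare by blot or antibody staining, since the nanobody can brighten GFP.

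If trapping mimics RNAi, release is required. Rescue with untagged ligand from a distant tissue then argues for a haemolymph route. Normal growth is informative only if circulating ligand really fell, and morphotrap can miss a ligand despite a compatible tag. If it captures nothing, consider expressing the ligand-binding isoform of your likely receptor in a bystander tissue as a sink. Repeat the capture and haemolymph checks, since depletion may be only partial, and inspect that tissue because the receptor could signal there.

Next, use glial LexA to express the trap at the brain surface, provided it covers the barrier glia, and separately knock down the receptor in glia. Interpret that trap cautiously, because concentrating ligand beside its receptor can increase signalling. If early trapping is lethal, delay the Gal4 experiment with Gal80ts.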